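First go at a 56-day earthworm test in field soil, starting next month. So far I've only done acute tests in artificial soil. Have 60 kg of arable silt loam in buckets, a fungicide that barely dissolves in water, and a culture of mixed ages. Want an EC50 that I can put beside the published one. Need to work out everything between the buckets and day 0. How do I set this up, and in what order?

Follow OECD 222, and run an artificial soil series alongside, since otherwise you can't separate soil effects from laboratory differences.

1. Check the published study's species, peat content, application method and units, and match them.
2. Sort the worms now. Synchronising takes about three months, so buy synchronised adults or select clitellate ones of similar weight within 300 to 600 mg and report the deviation.
3. Pool the soil, sieve to 4 mm, and freeze and thaw twice. Measure pH, organic carbon, texture, moisture and water holding capacity, and check its spray history.
4. Match your artificial soil's suction at 55% of capacity, about −40 hPa (pF 1.6). Silt loam holds water tightly, so the usual 40 to 60% can be too dry. Start near 75%, adjust with a tensiometer and report the deviation.
5. Run a two-week range-finder, checking that the controls produce cocoons.
6. Plan eight concentrations around the expected EC50, spaced by no more than 1.8, with four boxes each, eight controls and eight solvent controls. At 500 g dry soil per box, that takes 24 kg.
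7. Acclimatise the worms in clean, fed test soil for one to seven days.
8. On the day before, apply the fungicide in acetone to 10 g quartz sand per box and evaporate it fully. Treat solvent controls identically.
9. On day 0, mix the sand into slightly moist soil, add the remaining water box by box without stirring, and freeze samples for analysis. Add ten weighed worms per box, record box weights and randomise at 20 °C.

Try the wetting beforehand, checking suction after two days, because silt loam smears easily and must stay crumbly.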